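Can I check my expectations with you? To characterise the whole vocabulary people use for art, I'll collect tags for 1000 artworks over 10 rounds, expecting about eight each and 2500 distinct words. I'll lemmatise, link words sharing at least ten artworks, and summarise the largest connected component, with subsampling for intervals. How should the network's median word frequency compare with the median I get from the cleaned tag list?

The network's median will be much higher. It has to be at least ten artworks per word, whereas the cleaned list's median will probably be one or two.

I'm taking eight tags as the total per artwork, which gives roughly 8000 uses spread over 2500 words, or about three uses per word. Word frequencies are strongly skewed, so the median will sit below that mean. Lemmatising will merge some rare forms, but it will leave a long tail.

Now, does keeping only the largest component lose enough to matter? It would be harmless if nearly every word joined it. But a word can't share ten artworks with another unless it appears on at least ten itself. Even if you distributed the tags as favourably as possible, giving every other word just one use, only about 600 words could reach ten. With a realistic skew, I'd roughly guess that 100 to 200 will, and fewer still will meet the same partner ten times. So at least three quarters of the vocabulary, and probably over 90%, will be left out, precisely because those words are rare. Your component will be a small core of common words, with a median plausibly in the tens.

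Subsampling won't repair that, because each subsample passes through the same filter. With fewer artworks, ten shared occurrences become even harder to reach.

Since you want to characterise the whole vocabulary, take the frequency statistics from the full lemmatised list, including words used once. The network is still useful for describing how common words go together, provided you report the fraction of distinct words and of total uses it retains. If you want rarer words in it too, use weighted links with a lower threshold, and report the isolated words and small components alongside it.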